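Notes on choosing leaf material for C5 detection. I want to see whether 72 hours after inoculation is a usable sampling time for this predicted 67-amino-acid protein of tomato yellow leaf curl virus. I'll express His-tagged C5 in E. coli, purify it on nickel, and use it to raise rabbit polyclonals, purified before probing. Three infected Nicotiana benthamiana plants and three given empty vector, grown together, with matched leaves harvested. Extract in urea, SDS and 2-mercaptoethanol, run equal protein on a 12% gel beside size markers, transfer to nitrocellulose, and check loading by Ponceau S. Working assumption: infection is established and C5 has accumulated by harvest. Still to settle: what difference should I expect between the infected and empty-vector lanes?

Urea, SDS and reducing agent unfold and dissociate the leaf proteins, so the antibodies should find C5 near its monomer size. At roughly 110 Da per residue, that is 7 to 8 kDa, a little below the His-tagged antigen. It will run near the front of a 12% gel, so I'll keep the front on the gel and transfer briefly to 0.2 µm nitrocellulose. Empty-vector plants have no C5 gene.

Could an infection-specific band be some other viral or induced host protein? It would have to both bind these antibodies and run at about the same position. The antigen comes from E. coli, so the rabbit is not being immunised with plant proteins or other viral products, and overlapping viral reading frames encode unrelated sequences. The six main viral proteins are roughly 11 to 41 kDa, and most abundant pathogenesis-related proteins are about 14 kDa or more. Only the smallest candidates could crowd C5 near the front, and they would still need a chance shared epitope. That is too unlikely to change the expectation.

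I expect a band at roughly 8 kDa in all three infected lanes, varying somewhat in strength between plants, and no matching band in the three empty-vector lanes. Ponceau staining should be comparable, with any ordinary background bands shared by both groups. That pattern would make 72 hours a usable sampling time for C5.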